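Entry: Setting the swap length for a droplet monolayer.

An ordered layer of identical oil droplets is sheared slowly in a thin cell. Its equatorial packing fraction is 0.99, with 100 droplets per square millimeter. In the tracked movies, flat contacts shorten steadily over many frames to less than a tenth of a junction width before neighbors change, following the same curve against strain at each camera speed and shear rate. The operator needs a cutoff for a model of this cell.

**Check.** The geometric cutoff is too short when contacts collapse abruptly with a sizable flat part left, around one junction width. This can occur in dense, confined, polydisperse emulsions even without adhesion, and it makes simulations yield late. Slow shear alone would not exclude it.

Here the tracks do exclude it. The contacts are resolved almost to zero length, they shorten steadily, and their behavior is independent of filming and driving speed. The junctions effectively meet before the exchange, as the classical rule assumes.

**Action.** Use the ordinary formula for ordered, identical droplets, ℓ = 2.0√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. For this cell, ℓ = 2.0√(0.01/100) millimeters, or 20 micrometers.

Enter that as the distance between model vertices at which neighbors swap. The vertices represent junction centers, which is why the cutoff is finite although the flat contact has vanished. No enlargement or extra fitting is called for. Recalculate ℓ if a new loading changes the packing or droplet size.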